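When amoebae kill cultured epithelial cells, adding 50 mM sodium or choline chloride, the usual controls for high potassium, can block most of the killing. NaCl can nearly match KCl at that dose despite being about threefold less potent, so a comparison at one high dose can make potassium-selective protection look nonspecific.

Host potassium efflux contributes to this killing, and added KCl suppresses potassium channel activation. Why the controls protect is unknown. They may modulate host channels, or impair the amoebae through osmolarity or ionic strength.

The controls protect both HT-29 epithelial cells and THP-1 macrophages from Entamoeba histolytica HM1:IMSS. Such protection shouldn't be assumed with other death triggers or with isotonic substitution. In any system, however, treatments of different potency look alike near saturation, and a control's own effect shows only against a no-addition reference.

In a similar assay, run KCl, NaCl and choline chloride at your usual dose and a quarter of it, such as 50 and 12.5 mM, alongside no addition. Include salt-matched wells without the trigger and with detergent, to catch toxicity and readout interference.

If a control protects, the following is a workable recipe.

1. Titrate all three salts from a few millimolar to 50 mM in each cell type.
2. Include potassium sulfate at half the KCl molarity, which matches potassium without adding chloride, and express its doses as potassium concentration.
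3. Add the salts just before the parasites and measure lactate dehydrogenase release at 60 minutes, setting killing without additions to 100%.
4. Compare half-inhibitory concentrations and their confidence intervals, checking that the fitted curves follow the data. Similar potency for both potassium salts, with the controls needing higher doses, supports selectivity.

Titration takes more wells and may not cleanly separate KCl from choline in macrophages. To check for a purely osmotic effect, first try osmotically matched sorbitol. Because the salts reach both organisms, selectivity alone does not establish a host mechanism. Test that by silencing host channels, or by pretreating host cells with micromolar doses of channel blockers for 30 minutes and washing twice before challenge. These treatments add negligible salt and need only their usual controls.

A single dose is enough if you ask only whether KCl protects, or if KCl protects while the matched controls leave killing unchanged. If nothing protects, try higher potassium by isotonic substitution before rejecting a role for efflux. If a control protects, titrate before dismissing potassium, and claim selectivity only if the curves separate.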